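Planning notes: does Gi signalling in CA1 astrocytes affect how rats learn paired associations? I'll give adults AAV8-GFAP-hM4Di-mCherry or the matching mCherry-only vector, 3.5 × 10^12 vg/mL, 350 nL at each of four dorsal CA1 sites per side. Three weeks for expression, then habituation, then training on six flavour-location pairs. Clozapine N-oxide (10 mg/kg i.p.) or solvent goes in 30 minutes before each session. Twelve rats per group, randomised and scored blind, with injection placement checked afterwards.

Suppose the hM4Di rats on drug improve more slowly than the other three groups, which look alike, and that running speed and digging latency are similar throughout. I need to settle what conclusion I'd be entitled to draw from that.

Let's follow the vector first. Each site receives about 1.2 × 10^9 genomes, a moderate dose. Some could travel up the needle track or into neighbouring hippocampus, which our placement check should reveal through mCherry. The capsid enters neurons as well as astrocytes, so selectivity rests on the GFAP promoter. Any receptor made in neurons could inhibit them directly, and our mCherry controls would not reproduce that effect.

How much leak would we need? Probably an appreciable population of CA1 neurons expressing functional amounts. With this promoter driving the receptor directly, at this dose and without a recombinase to amplify trace expression, we expect overwhelmingly astrocytic labelling and few neurons. Leak is therefore an unlikely explanation, and staining the placement sections for NeuN and S100β or GFAP will document that.

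Next we follow the drug. Some becomes clozapine and reaches receptors throughout the brain, but that also happens in the mCherry rats given drug, and they learn normally. The hM4Di rats given solvent likewise show that expression alone is insufficient. The deficit needs both receptor and ligand.

Finally we follow behaviour into the score. Similar speed and digging latency argue against sluggishness or poor motivation. Because drug is present during every session, though, we cannot fully separate encoding, early consolidation and use of the memory. A drug-free probe would help there.

Provided the vector-by-drug interaction in learning holds, we can conclude that activating hM4Di-mediated Gi signalling in dorsal CA1 astrocytes during training slows acquisition of flavour-location associations, with the routine staining supporting the cell assignment. That shows that imposed activation of this pathway can impair learning. It does not establish that endogenous astrocytic Gi signalling is required for learning, or that the astrocytes were simply silenced.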